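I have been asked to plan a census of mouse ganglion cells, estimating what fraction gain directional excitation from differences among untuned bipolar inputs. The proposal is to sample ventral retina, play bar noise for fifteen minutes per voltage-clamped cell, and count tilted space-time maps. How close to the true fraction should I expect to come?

Each verdict would rest on a sum, although the question concerns differences among the things summed. Combining tends to flatten such differences. I recall that in sequence-learning experiments, averaging over a block probably mutes people's first slowing at a new pattern, because later, adapted responses are mixed in.

Here the mixing is across overlapping inputs driven by the same bar. Cells with kinetic gradients should be counted, while those relying on spatial differences could be scored negative. I therefore expect an undercount if such cells exist. I can't say how large, since the evidence comes from models.

Those models get nearly as much selectivity from size, orientation or surround, with kinetics held identical and no distinctive postsynaptic signature. The census should thus be built on individual inputs, even at the cost of fewer cells. I will propose glutamate imaging in small regions, using 20 µm bars at several orientations. A cell will count when measured gradients, spatial or temporal, predict its held-out motion responses.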